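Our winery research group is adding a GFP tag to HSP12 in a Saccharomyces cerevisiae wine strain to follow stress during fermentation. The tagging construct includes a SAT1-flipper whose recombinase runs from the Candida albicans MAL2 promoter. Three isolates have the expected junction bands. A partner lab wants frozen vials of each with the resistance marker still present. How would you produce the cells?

I would harvest them from agar. In W303, this cassette supports growth on nourseothricin plates but only weak growth in selective liquid, and omitting the drug lets marker-free cells accumulate through leaky FLP expression.

Streak on YPD with 10 or 75 µg/mL nourseothricin, choosing a dose that suppresses your untagged strain. Patch single colonies onto that medium, incubate for a day or two at 28–30 °C, and scrape into 15% glycerol for −80 °C. Your wine background may behave differently, which a spare tube of selective broth would show.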